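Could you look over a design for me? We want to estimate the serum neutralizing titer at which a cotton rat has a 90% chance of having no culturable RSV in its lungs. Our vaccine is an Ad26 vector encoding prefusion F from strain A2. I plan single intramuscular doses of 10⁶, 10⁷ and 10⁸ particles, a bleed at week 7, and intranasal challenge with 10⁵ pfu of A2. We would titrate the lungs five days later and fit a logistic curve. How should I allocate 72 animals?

Change the doses and challenge strain before allocating them. Your curve needs failures among animals with antibodies, and with this vaccine, seropositive cotton rats almost never have culturable lung virus after A2. You would learn little beyond the detection limit of your antibody assay. Ten times more A2 barely helps and tends to add alveolitis.

1. Give most vaccinated animals 2×10⁵ particles and some 6×10⁵, around the edge of seroconversion.
2. At week 7, measure neutralization against both A2 and RSV B Wash 18537.
3. Challenge intranasally with 10⁵ pfu of B Wash, and plaque the lungs on day 5.
4. Regress protection on log titer, and report the 90% point with its confidence interval.

Expect antibodies and lung virus together in roughly half the lower-dose animals and a fifth of the higher. From 10⁶ particles upward, even B Wash rarely breaks through.

Allocate 36 animals to 2×10⁵, 20 to 6×10⁵, eight to 10⁶ and eight to mock vaccination, and report the threshold as specific to B Wash.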